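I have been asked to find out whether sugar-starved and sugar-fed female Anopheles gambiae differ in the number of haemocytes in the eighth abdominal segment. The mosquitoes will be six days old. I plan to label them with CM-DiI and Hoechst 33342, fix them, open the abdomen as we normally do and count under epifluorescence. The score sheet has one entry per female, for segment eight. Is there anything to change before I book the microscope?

The step to think about is the cutting. In these females, opening the thorax and abdomen can lower the count in the first abdominal segment and make thoracic cells harder to see. Torn flight muscle can take up CM-DiI, and the likeliest explanation is that its glow hides neighbouring cells, although the blade may also knock some loose. If I needed the first segment or the thoraco-abdominal junction, I would count through the dorsal cuticle before opening anything.

My sheet asks only for segment eight, however. That lies at the opposite end of the abdomen from the flight muscles, and intact and dissected preparations both serve there. I have no reason to add a round of imaging.

Haemocytes are very sparse in that segment, so low numbers should not alarm me. I will accept only cells 9–18 µm across that show both CM-DiI and Hoechst, and I will prepare starved and fed females identically. I am booking the microscope and dissecting as usual.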